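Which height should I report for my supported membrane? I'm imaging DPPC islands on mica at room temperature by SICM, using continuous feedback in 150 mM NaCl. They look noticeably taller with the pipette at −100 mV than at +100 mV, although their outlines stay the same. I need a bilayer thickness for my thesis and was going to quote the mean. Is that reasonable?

Don't quote the mean, because it could be nearly double the real thickness. Your heights include the pipette's standoff, which is largest near zero charge and shrinks for either sign. Reversing the bias roughly mirrors that curve, so strongly negative mica still looks sunken beside nearly neutral DPPC after averaging. Physiological salt doesn't prevent this.

The easiest fix is to measure from one bilayer to another stacked on it, where equal charges give equal standoffs. That step should disappear in a difference image. For height above mica itself, use AFM at about 100 pN, or do the following.

1. Image one area at both biases with a 99% setpoint, waiting 2–5 minutes after switching.
2. Level, align and subtract the images. The histogram peak separation gives Δh = h(−100) − h(+100).
3. Convert it using σ_lipid − σ_mica ≈ 5.8 Δh, with σ in mC/m² and Δh in nm. This factor is specific to your salt and these settings.
4. Simulate axisymmetric Poisson–Nernst–Planck approach curves across ±50 mC/m² to obtain the standoff d(σ, V), meshing finer than the Debye length near surfaces. Typical inputs are 15 nm inner and 30 nm outer radii, a 3° half-angle and −25 mC/m² wall charge. Use your own geometry, because standoff scales with radius.
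5. Take repeated approach curves on bare mica at both biases, close together in time to limit drift. Match their standoff difference to the simulation to find σ_mica, then get σ_lipid from step 3.
6. Calculate t = h(V) − d(σ_lipid, V) + d(σ_mica, V), and report it with both raw heights.

Treat t as an estimate, uncertain by roughly a nanometre at best, since the model has been tested on few lipids. Agreement between corrected polarities is largely built in, so verify it with stacked steps or AFM.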